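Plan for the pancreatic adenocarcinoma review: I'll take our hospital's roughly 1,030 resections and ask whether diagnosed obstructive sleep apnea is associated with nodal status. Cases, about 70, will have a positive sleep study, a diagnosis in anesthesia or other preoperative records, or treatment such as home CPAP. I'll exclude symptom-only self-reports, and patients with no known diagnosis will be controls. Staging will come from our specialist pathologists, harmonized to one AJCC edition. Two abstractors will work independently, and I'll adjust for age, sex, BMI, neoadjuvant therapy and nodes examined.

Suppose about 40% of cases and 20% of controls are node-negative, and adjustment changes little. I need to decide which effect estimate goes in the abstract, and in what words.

Although I call them cases and controls, the groups are defined by exposure, so this is a retrospective cohort and I can estimate proportions directly. About 28 of 70 versus 192 of 960 gives a risk ratio of 2.0, with a rough 95% interval of 1.5 to 2.7, and a difference of 20 percentage points. The odds ratio is about 2.7, which would overstate the result if read as "times as likely", because the outcome is common.

Some controls will have undiagnosed apnea. If it has the same association with nodal status, that makes the groups more alike and modestly shrinks the contrast. My question concerns diagnosed apnea anyway, so the estimate stands under that name.

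I'll obtain the adjusted risk ratio from Poisson regression with robust standard errors, using the planned covariates. Roughly 220 node-negative patients are ample for that model. The wording should describe an association among resected patients, since those are the people studied.

The abstract will carry the adjusted risk ratio with both raw percentages, substituting the fitted values for these approximations: "Among patients undergoing resection for pancreatic adenocarcinoma, those with diagnosed obstructive sleep apnea were about twice as likely to be node-negative as those without a known diagnosis (40% versus 20%; adjusted risk ratio 2.0, 95% CI 1.5–2.7)."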